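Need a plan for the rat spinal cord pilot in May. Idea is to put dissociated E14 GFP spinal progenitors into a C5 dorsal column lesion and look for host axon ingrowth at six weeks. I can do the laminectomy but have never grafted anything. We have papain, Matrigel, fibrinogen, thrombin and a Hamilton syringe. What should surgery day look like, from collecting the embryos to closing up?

I'd graft in fibrin, which retains cells well, and skip the Matrigel. Use strain-matched inbred donors and hosts, or start immunosuppression beforehand.

- Collect E14 embryos into cold HBSS, confirm GFP, and dissect the cords, stripping meninges and ganglia. Budget one to two cords per host.
- Digest in papain with DNase for 15 to 20 minutes at 37 °C. Triturate gently, wash, strain at 40 µm, and count, aiming for over 85% viability.
- Resuspend at about 200,000 cells/µL in separate fibrinogen (25 mg/mL) and thrombin (25 U/mL, with calcium) solutions on ice. Use within about three hours.
- Under anesthesia and approved analgesia, expose C5, make a wire knife lesion about 1 to 1.5 mm deep, and stop all bleeding.
- Slowly inject about 1 µL of each suspension through separate glass tips, since mixing clogs the Hamilton. Wait two minutes before withdrawing.
- Close muscle and skin, give warm fluids, and continue analgesia, checking bladder, feeding and weight daily.

For a small, enclosed lesion, cells in buffer alone often work and are simpler. Larger cavities benefit from added growth factors.

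Rehearse on cadavers to confirm lesion depth, and schedule host tracing now: for corticospinal axons, inject BDA into motor cortex two to three weeks before perfusion.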